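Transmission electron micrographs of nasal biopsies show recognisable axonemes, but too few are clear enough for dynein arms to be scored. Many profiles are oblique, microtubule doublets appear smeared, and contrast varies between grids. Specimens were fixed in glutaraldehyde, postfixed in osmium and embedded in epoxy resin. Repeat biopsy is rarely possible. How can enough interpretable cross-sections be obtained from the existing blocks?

Most of the smearing is probably due to obliquity, so start by tilting the sections you already have. A doublet only 10 to 15 degrees off axis blurs enough to hide its arms. Using a goniometer at eucentric height, tilt about the short axis of each elliptical profile until it becomes round and the tubules appear as sharp rings. A rotation or dual-axis holder helps, and tilts up to about 40 degrees are useful.

This also distinguishes the causes. Profiles that sharpen were oblique, whereas blurring in one direction across the whole field suggests drift or astigmatism. Round profiles that stay fuzzy suggest thick sections or poor fixation, the latter especially if membranes are broken and mitochondria swollen.

If the yield remains low, survey every block with 0.5 to 1 µm toluidine blue sections, trim to healthy ciliated epithelium and reorient to cut across the ciliary shafts. Cut 60 to 70 nm sections with a diamond knife, collecting at levels several micrometres apart to sample new cells. Keep spare unstained grids from each level, since the tissue is irreplaceable.

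Variable contrast usually reflects section thickness or staining. Stain grids together in 2% aqueous uranyl acetate for 15 to 20 minutes, then fresh lead citrate for about 5 minutes, protected from carbon dioxide. Include a known normal specimen to show that arms are detectable.

Aim for at least 50 scorable axonemes from several cells, excluding tips and transition zones, which normally lack arms. Score outer and inner arms separately, and record unclear profiles as unscorable. Averaging doublets with software such as PCD Detect can reveal faint arms, while tomography can rescue a few critical profiles.

Recutting cannot repair poor fixation. In that case, report the result as inconclusive and use genetic testing on blood or saliva, plus DNAH5 immunofluorescence if unembedded cells were stored. Normal ultrastructure does not exclude primary ciliary dyskinesia, and apparent isolated inner arm loss needs independent confirmation.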